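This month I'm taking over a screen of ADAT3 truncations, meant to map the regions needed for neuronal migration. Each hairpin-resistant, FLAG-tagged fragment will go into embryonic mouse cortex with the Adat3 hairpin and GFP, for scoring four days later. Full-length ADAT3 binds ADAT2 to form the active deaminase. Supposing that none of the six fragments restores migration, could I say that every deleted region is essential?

Every condition adds just one side of a partnership. If a protein depends on its counterpart for solubility, all versions of it can fail for the same reason, whatever has been cut out.

Full-length ADAT3 doesn't rescue alone either, probably because the neurons have too little ADAT2 to stabilize it. My screen would thus label dispensable regions essential. Six failures might also persuade me, without justification, that the hairpin is off-target.

I couldn't draw either conclusion. ADAT2 has to be co-expressed, although the hairpin leaves it alone. I'll first get full-length ADAT3 plus ADAT2 to match the non-targeting control, with each subunit alone for comparison, and settle on the lowest dose that works. Then I'll test the fragments with ADAT2 in every mix, checking that their protein levels are comparable.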